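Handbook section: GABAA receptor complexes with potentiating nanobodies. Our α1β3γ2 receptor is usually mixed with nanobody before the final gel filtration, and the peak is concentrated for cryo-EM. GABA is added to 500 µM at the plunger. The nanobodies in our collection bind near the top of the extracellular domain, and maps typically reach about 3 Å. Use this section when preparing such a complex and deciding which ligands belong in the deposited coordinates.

1. For a fully occupied complex, change the usual order. Preincubate with GABA, add nanobody afterward, and keep GABA in subsequent buffers. A potentiator favors the agonist-bound conformation, so on its own it may close a vacant pocket that even 500 µM GABA then fails to enter in time. Log every incubation, and make a matched nanobody-first sample if you want the mechanism.

2. Write down the expected state of each pocket before building. Find every subunit the nanobody touches and identify the pocket covered by that subunit's loop C. In nanobody-first material, mark that pocket as possibly shut and vacant. Count glancing contacts, because a touch at the top of a subunit can apparently tilt it and close a distant lid.

3. Refine in C1 and use one contour for both pockets, chosen to show strong GABA at the uncontacted site. That site is your internal standard. Confirm similar side-chain definition at both, since blurring can mimic vacancy. Never import ligands with a starting model.

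4. Record tilt and lid closure apart from occupancy. Use agonist-bound and antagonist-bound references, for which silent binders are helpful. An empty pocket can have essentially the same backbone as a full one, so a low RMSD cannot justify a ligand.

5. Compare the two mixing orders. Vacancy in a closed pocket only when nanobody came first supports kinetic exclusion. Vacancy either way calls for checking competition, negative cooperativity and local resolution.

6. Run binding assays with and without GABA, and record washout. These describe coupling, but tighter binding in GABA does not prove that the frozen pockets were filled.

Treat step 2 as a prediction for step 5 to test, because support for it is limited. Silent binders, fast dissociation and incubation to equilibrium all make exclusion less likely. Write "no detectable GABA" for a blank site, as low occupancy remains possible.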